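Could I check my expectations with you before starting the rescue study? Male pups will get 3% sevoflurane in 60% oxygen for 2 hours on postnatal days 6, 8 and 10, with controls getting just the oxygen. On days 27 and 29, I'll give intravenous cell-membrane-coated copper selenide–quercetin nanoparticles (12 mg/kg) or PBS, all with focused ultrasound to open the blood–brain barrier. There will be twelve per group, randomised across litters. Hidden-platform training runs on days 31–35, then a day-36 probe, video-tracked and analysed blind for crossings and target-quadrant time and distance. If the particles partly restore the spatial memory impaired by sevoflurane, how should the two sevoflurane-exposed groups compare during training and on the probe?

Delivery is the first thing to size up. A four-week-old mouse weighs roughly 15 g, so each dose is about 0.18 mg, or a manageable 100 µL at 1.8 mg/mL. With the usual microbubbles, ultrasound opens the barrier for several hours, so particles injected around sonication will be at their highest blood concentration while it is open. Only a small fraction will enter the brain, but there is no evident mismatch in timing.

A second possibility is that the procedure affects swimming or learning. Training starts about 48 hours after the last sonication, whereas a moderate opening generally reseals within about a day. Both exposed groups receive ultrasound and injections, so any residual effect is shared. The particles themselves would have to change swim speed by roughly a quarter to explain a similar change in latency. Nothing here suggests that, and the tracking will show it directly.

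The maze could also saturate, with both groups reaching their best performance before day 35. Five days is an ordinary training period, however, and impaired juvenile mice are unlikely to be overtrained by it. The probe, about a day later, can also separate groups whose final latencies are similar.

If the particles partly restore memory, the two exposed groups should start with similar latencies on day 31, after which the treated mice should improve faster, with shorter latencies and paths most evident on days 33–35. On day 36, they should cross the former platform site more often and spend more time and swim more distance in the target quadrant than the sevoflurane–PBS mice, which should lie nearer the 25% chance share. Swim speeds should be similar, and the treated group should fall between the sevoflurane–PBS mice and the oxygen controls. Crossings, being small counts, will probably be the noisiest measure.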